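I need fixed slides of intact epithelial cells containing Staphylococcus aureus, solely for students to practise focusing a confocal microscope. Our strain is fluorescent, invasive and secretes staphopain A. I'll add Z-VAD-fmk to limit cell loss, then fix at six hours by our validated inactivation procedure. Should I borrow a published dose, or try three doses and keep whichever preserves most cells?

Most people would ask about students handling live bacteria, but your validated fixation covers that.

Choosing an inhibitor dose by its overall effect can mislead, since the winning dose may be stopping several related enzymes at once. Here Z-VAD-fmk inhibits caspases and, at least in purified form, staphopain A, a bacterial protease that hastens epithelial death. Anyone equating protection with caspase dependence could therefore overstate it.

You, however, are making no claim about why the cells survive. A cell spared by either route is equally good for focusing practice. Try the three doses, since protection can vary between cultures, and make your slides with the one that leaves the most intact, infected cells.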